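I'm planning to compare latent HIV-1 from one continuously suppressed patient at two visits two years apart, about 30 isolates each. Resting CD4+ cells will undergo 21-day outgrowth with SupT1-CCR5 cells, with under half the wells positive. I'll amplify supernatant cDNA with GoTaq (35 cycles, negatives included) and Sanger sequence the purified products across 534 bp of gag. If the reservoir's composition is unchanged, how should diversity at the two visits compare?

The main thing to weigh is whether culture and amplification could add enough changes to pass for reservoir diversity. At roughly 3 × 10⁻⁵ mutations per base per replication cycle, a 534 bp segment picks up about 0.02 changes per cycle. Individual genomes will acquire some over 21 days, but these are scattered across a large population, and bulk Sanger sequencing reads its consensus. A mutation must arise at the very start or sweep through the well to alter that, and strong selection on this short stretch of gag is unlikely in three weeks.

The same logic covers reverse transcription and GoTaq. Positive wells supply many templates, so independent errors stay far below the level visible in a trace. You might get an occasional one-base artefact across 30 isolates, at a similar rate for both visits. That would matter only if the reservoir were almost uniform, as it can be after very early treatment. For comparison, even 1% diversity means about five differences per pair.

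Some wells will also have more than one founder. By Poisson statistics, that is about 30% of positive wells when half are positive, and about 10% when a fifth are. One virus often takes over, and the remaining mixtures show as double peaks. Setting those aside by the same rule at both visits should cost you a few isolates without creating a meaningful difference.

With unchanged composition, you should see about the same diversity at both visits, within sampling error. Mean pairwise distances should be similar within and between visits, and the sequences should intermingle on a tree without a shift in divergence. Common sequences will probably recur, while rare ones will often appear at only one visit, as expected with 30 isolates each. Your method is sound for this comparison of the inducible, replication-competent reservoir.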